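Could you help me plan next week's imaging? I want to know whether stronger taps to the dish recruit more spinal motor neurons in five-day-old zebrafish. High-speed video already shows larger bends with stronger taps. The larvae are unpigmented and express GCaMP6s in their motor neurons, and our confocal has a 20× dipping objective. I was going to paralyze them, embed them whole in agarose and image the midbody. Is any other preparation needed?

Extra preparation is needed when motor neurons have no indicator and must be loaded selectively. In that case, you peel the skin and leave AM dye on intact muscle for an hour, so that it can enter, probably through motor axons. Your neurons already make GCaMP6s, so there is nothing to deliver. Go ahead with whole larvae.

1. Paralyze each fish by your approved procedure and mount it on its side in low-melting agarose, with the skin intact.
2. Find the same midbody segments in every animal, and use the lowest laser power that resolves the somata.
3. Record a resting baseline before each tap. Shuffle the tap strengths, and space them widely enough to limit habituation and let fluorescence recover.
4. Register the frames and discard trials in which the tap shifts the focus.
5. Subtract background, calculate ΔF/F = (F − F0)/F0 using the resting baseline as F0, and count cells that rise clearly above noise.

Plot the responding fraction against tap strength, treating each larva as one replicate.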